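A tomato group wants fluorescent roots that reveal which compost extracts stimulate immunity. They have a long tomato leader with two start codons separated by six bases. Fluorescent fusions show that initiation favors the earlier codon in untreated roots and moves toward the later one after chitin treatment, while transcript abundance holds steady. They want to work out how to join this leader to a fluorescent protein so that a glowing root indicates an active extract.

Consider where the light comes from. Suppose ribosomes reach the first start at rate R, a fraction b bypass it, and a fraction q of those initiate at the second. If the starts share a frame, both products can fluoresce. Shifting the frame removes the first contribution, leaving a signal roughly proportional to R × b × q.

The frameshift does nothing to make b small. Some ribosomes scan past the first start even at rest, so untreated roots can glow. A strong initiation context lowers resting b, and it need not abolish the response, because elicited ribosomes can still bypass a strengthened start. Extra spacing also lowers resting output, although this simple model does not explain why. Either change can leave visible background, so the design needs both together.

The construction follows from this:

1. Retain the full leader, because its end alone may not support bypass.
2. Precede the first start with an adenine-rich Kozak consensus that has a purine at −3.
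3. Lengthen the gap by 15 nucleotides, for instance five histidine codons, and begin the reporter at the second start without the native coding region.
4. Insert one more base. Here, 6 + 15 + 1 = 22, which is not a multiple of three.
5. Close other routes to the reporter by excluding new start codons and any stop in the first frame ahead of it, which could allow reinitiation.

The switching mechanism is unknown, and support comes from a single leader, so test the tomato version. Compare it, with and without chitin, against the frameshift alone and each single improvement, using in-frame versions as positive controls. Verify by immunoblot that background is low and protein rises, and check that mRNA stays level. If necessary, tune the context and alter the gap three bases at a time. Keep any upstream reading frame or downstream hairpin that the response proves to need.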